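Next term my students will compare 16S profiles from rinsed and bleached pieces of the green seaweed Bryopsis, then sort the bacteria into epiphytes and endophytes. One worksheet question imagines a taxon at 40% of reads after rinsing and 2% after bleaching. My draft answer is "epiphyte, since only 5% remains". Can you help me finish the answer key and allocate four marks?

I would change the model answer, because those figures fit a bacterium that also lives inside. A chlamydial symbiont of the dinoflagellate Cladocopium declines in this way despite occurring within its host's cells. Whether or not that reflects a mostly external population, it shows that depletion cannot exclude an endophyte, and Bryopsis would need checking in its own right.

Give the first mark for reporting both percentages without converting them into a fraction remaining or living inside. Each is a share of a different total, so the 5% measures neither.

Give the second for keeping the taxon as a possible endophyte, while recognizing that true epiphytes are depleted too.

Give the third for proposing taxon-specific fluorescence in situ hybridization on rinsed, unbleached material, with an antisense control and orthogonal confocal views of a few dozen positive filaments.

Give the fourth for interpreting the images. Clear signal in the interior means at least partly endophytic, and signal restricted to the wall means epiphytic in the filaments examined.

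The key should read, "Closely associated with the seaweed, with its location unresolved until imaged."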